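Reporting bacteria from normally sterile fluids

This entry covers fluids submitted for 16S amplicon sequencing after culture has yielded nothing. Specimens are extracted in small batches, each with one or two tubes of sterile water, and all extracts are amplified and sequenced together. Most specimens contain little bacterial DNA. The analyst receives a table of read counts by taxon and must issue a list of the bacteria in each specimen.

The usual first move is to delete whatever the water contains and report the remainder. However, most reagent contaminants average one copy per PCR or fewer, so they can enter a specimen's reaction and miss the blank's.

1. Split blanks before PCR and confirm that they share a dominant contaminant. Only a dependable contaminant can serve as a reference.
2. Discard clusters under about 50 reads to reduce noise.
3. List each blank's five leading contaminants. Whichever is most abundant in a specimen defines C, its abundance there. This measures background within that reaction.
4. Accept taxa above C, because chance arrivals seldom exceed it.
5. Label taxa between 0.2 × C and C "likely", only if every blank lacks them. Contaminants occasionally reach this range.
6. Omit everything lower, even if blanks lack it, because it is indistinguishable from background.
7. For low-load specimens lacking a consistent reference, replicate the PCR. Keep reproducible taxa that controls cannot explain, since chance arrivals seldom repeat.

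The 0.2 comes from one laboratory, so verify it with replicate blanks and a diluted, staggered mock community.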